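It is easy to read a successful control as proof that USER II, an enzyme mix that opens hairpin-shaped DNA adapters, will work in a sequencing preparation. It cuts free adapters well in ligation buffer, yet cuts little product in a finished, heated ligation. Purifying first restores cutting, probably by removing an unidentified inhibitor.

The general difficulty is that a real sample contains remnants of its history, which a tidy control lacks.

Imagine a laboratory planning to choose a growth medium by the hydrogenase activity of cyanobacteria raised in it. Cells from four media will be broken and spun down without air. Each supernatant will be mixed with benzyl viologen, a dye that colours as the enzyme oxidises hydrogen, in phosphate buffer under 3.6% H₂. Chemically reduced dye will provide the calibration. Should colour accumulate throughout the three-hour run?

The calibration, like the free adapter, escapes whatever the real sample carries. The supernatant resembles the finished ligation, a mixture whose other ingredients can restrain the next enzyme. Here they are probably small inhibitors or lingering oxygen. Colour typically stops accumulating after about half an hour, and a good medium might be rejected because its extract performs poorly.

Clean-up helps in both cases, but hydrogenase needs something that the analogy cannot supply, since its activity still fades after about 100 minutes. Beyond excluding air, the laboratory should therefore take two steps. It should run each supernatant through an anoxic desalting column, which separates proteins from small molecules, and then add fresh reduced glutathione to 2.5 mM, with protein at 0.5 mg/mL. The glutathione probably helps to reactivate the enzyme. Extracts treated this way reach roughly twice the peak rate and keep generating colour beyond two hours.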